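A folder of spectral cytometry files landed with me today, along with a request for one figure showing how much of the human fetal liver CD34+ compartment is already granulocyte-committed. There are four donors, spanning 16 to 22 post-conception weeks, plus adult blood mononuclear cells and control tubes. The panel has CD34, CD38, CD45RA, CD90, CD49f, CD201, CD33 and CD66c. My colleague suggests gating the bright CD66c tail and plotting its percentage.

Gating a tail presumes that the bulk is negative, and I cannot presume that here. Fetal liver progenitors of this age show extensive CD66c staining, as they do for CD33. Cutting above the main peak could undercount expression, while calling every positive cell committed could greatly exaggerate commitment.

I will take the cutoff from the fetal fluorescence-minus-one tube, requesting one if it is missing. Adult blood only gives me a brightness reference.

What matters most is where the signal sits. I will apply asinh(x/cofactor), keeping background in a single peak, and build one UMAP from equal numbers of live singlets per sample. After checking that fetal clusters contain several donors, I will colour by CD66c and CD33 and inspect the CD34+CD38−CD45RA− area where CD90, CD49f and CD201 coincide. Ordinary two-marker plots must confirm any overlap donor by donor.

My figure will show percentage positive, intensity and the proportion of phenotypic stem cells inside each positive gate. With no dependable reference values, I must rely on those measurements. I will label it “CD66c and CD33 expression” and explain that measuring commitment needs sorted cells and functional assays.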